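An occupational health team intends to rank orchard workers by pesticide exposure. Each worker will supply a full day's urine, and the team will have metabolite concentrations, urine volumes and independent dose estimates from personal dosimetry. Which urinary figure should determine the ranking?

Multiplying concentration by volume is customary, but it can add scatter. Since A = CV, at a fixed dose Var(log A) = Var(log C) + (1 + 2b)Var(log V), where b is the slope of log concentration on log volume. Conversion therefore reduces log-scale scatter only when b is below −0.5.

In uniformly housed rats given mixed pesticides, converting improves the dose fit little, if at all. Workers drink and sweat unequally, so that may not carry over. The team should compare both measures against dosimetry and drop the volume correction only if concentration holds up.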